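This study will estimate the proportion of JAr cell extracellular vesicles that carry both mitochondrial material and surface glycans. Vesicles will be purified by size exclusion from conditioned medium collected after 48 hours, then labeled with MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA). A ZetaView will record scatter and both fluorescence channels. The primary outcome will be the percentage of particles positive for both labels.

Only sequentially stained samples will contribute to the primary outcome. Adding these dyes together leaves JAr vesicles with little or no MitoLite signal and weak ConA signal, which would push the estimate toward zero.

Each 10 µL aliquot, at about 1 × 10¹⁰ particles/mL in PBS, will receive 1 µL of MitoLite diluted 1:50 in PBS. After one hour, a working interval that has not been optimized, 1 µL of 480 nM ConA will be added without washing. Incubation will total two hours in darkness at room temperature, followed by dilution to 1 mL with PBS.

Positive fractions will be calculated as fluorescent concentration divided by scatter concentration. Before the series, one preparation will supply dual-stained and single-stained aliquots matched for dose, volume and exposure time, accompanied by a vesicle-free blank containing both dyes. Each channel is expected to retain roughly two thirds or more of its single-stain fraction.

If either channel drops by more than replicate variation, we will report double positives as underestimates and first try a lower ConA dose or a longer MitoLite incubation.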